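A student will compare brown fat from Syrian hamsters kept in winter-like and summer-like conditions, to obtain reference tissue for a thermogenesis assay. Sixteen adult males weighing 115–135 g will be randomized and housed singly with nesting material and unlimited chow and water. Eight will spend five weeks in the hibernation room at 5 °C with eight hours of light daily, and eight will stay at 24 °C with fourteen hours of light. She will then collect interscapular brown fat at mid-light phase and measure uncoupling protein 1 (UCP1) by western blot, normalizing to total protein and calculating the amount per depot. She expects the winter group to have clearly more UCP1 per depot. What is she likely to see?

UCP1 per depot depends on the fraction of tissue protein that is UCP1 and on the total protein in the depot. At 5 °C, a singly housed hamster is far below thermoneutrality, so sustained sympathetic stimulation should raise both. Short days also tend to promote brown fat growth in this species, and five weeks is ample for recruitment.

The first possible complication is hibernation. Syrian hamsters commonly need around two months of cold and short days before entering torpor, although some could start sooner. Would that remove the difference? Rewarming from torpor relies heavily on brown fat, so hibernating animals keep it recruited. UCP1 protein also turns over across days, so its abundance should depend little on whether an animal is torpid or awake at collection. The same slow turnover, together with a fixed sampling phase, disposes of daily rhythms as a concern.

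Next comes the possibility that the summer group is already strongly recruited. A temperature of 24 °C may impose a mild heat demand, so some UCP1 is expected, but that demand is much smaller than at 5 °C. Nesting material narrows the gap without plausibly cancelling a 19 °C difference, since the animals must still leave the nest and breathe cold air. Fourteen hours of light is also above the roughly 12.5 hours needed to maintain the summer state. Unlimited chow allows the cold animals to fuel their extra heat production.

The measurement could mislead if it relied on wet weight, because active brown fat loses lipid, or on UCP1 per unit protein alone, because that misses tissue growth. Scaling the normalized signal to the protein content of the whole depot accounts for both. Temperature and day length do change together, but separating their effects is unnecessary when the purpose is to obtain contrasting reference tissue. Eight randomized animals per group should be enough for the substantial effect expected.

None of these risks overturns the prediction. She is likely to see clearly more UCP1 per depot in the winter group, probably in darker, more protein-rich tissue, with a lower but detectable amount in the summer group. The experiment should go ahead as planned.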